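"Twice the genes, so more antibiotic" is the hasty explanation when Streptomyces bacteria given a second biosynthetic cluster become better producers. A lone copy at the new insertion site can perform equally well, possibly because that region favours expression. Comparison with the parent confuses number with position.

Similarly, liver-derived cells can release less hepatitis B surface antigen after receiving short DNA in the carrier branched polyethylenimine. Irrelevant sequences work too, perhaps because the complex disrupts particle assembly. In both cases, the means of making a change has effects that the control never experiences.

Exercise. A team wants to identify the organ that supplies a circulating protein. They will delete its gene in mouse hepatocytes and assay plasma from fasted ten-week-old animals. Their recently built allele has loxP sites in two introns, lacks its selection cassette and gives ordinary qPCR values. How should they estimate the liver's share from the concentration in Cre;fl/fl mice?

Solution. Excision is the intended change, like added dosage or a targeting sequence. The loxP insertions are the means, like the integration site or carrier complex, and they are in every organ. If they suppress production everywhere, Cre;fl/fl plasma will contain far less than Cre;fl/+ plasma, even if the liver supplies none.

The allele's description doesn't exclude this. An intronic, cassette-free allele with unaltered qPCR can make almost no protein without Cre. Assay wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl mice together, and check liver protein. If Cre-negative homozygotes match wild type, estimate the liver's share from the fall between them and Cre;fl/fl. If they are partly depleted, credit only the further fall to liver deletion and report the weakened allele. If they are already near zero, obtain another allele.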